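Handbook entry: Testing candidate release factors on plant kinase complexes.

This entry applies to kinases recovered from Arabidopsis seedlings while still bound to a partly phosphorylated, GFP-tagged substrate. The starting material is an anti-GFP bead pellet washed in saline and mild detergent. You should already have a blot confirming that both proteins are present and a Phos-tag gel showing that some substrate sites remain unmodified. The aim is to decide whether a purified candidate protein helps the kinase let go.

1. Resuspend the pellet in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, because magnesium supports nucleotide binding.
2. Preload half with 10 µM ADP, keeping half as an unloaded control. This step matters most. Washing can remove the ADP left by catalysis, letting ATP bypass slow nucleotide exchange and making a real regulator look unnecessary.
3. Increase loading time until ATP-only release declines no further. Omit later nucleotide-free washes, which would empty the pocket again.
4. Challenge both halves with buffer, 100 µM ATP, candidate, or candidate plus ATP. Optimize the ADP-to-ATP ratio, then fix it across loaded samples, because the nucleotides compete.
5. Collect beads from zero to 15 minutes at 16 °C. Divide kinase signal by substrate signal to correct for bead loss, then scale to time zero.
6. Look for release that ADP suppresses and the candidate restores. Investigate lost partners, membranes or phosphatases if ADP has no effect.

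Support comes from a single animal complex, so always check the effect against the unloaded control.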